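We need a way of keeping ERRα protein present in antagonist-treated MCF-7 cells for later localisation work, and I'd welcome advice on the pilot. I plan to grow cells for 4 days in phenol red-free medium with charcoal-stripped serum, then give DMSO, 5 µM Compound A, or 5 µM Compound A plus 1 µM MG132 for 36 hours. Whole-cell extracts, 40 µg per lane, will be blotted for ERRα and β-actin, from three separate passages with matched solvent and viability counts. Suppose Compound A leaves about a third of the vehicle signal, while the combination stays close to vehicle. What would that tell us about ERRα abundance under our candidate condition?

The blot measures extractable ERRα per unit of total protein, which suits a question about keeping the protein present. One concern is that 36 hours of MG132 can stress or kill MCF-7 cells, leaving an unrepresentative population. To turn a third of the vehicle signal into nearly all of it, however, selective survival or a loading shift would have to produce a roughly threefold enrichment. That should be evident in the viability counts or β-actin, and preservation by proteasome inhibition is much likelier.

A second concern is the absence of an MG132-only arm. MG132 might raise ERRα independently of Compound A, offsetting its effect instead of specifically blocking it. That matters for a claim about mechanism, but the protein is present either way.

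Provided viability is acceptable, the result would show that 1 µM MG132 keeps whole-cell ERRα near vehicle levels after 36 hours with 5 µM Compound A, about three times the level with antagonist alone. The condition would meet the pilot's aim and could go forward. Where the retained protein sits is a question for the localisation work, in which an MG132-only arm would help attribute any redistribution.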